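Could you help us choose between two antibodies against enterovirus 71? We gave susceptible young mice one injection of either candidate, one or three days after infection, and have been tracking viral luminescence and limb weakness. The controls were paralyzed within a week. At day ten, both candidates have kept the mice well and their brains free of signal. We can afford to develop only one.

Most people would call this a tie and pick the stronger neutralizer. However, temporary suppression and durable protection look alike at day ten, and potency alone predicts survival poorly. Even immunocompetent animals may gain only a delay from one injection.

1. Defer the choice until you have months of follow-up. Neurotropic viruses can return two to three weeks after dosing, and deaths can fall beyond the second month, long after controls are gone.
2. Keep scanning each mouse's inoculation site, spine and brain. Increase welfare checks whenever brain signal appears.
3. Measure both half-lives, and estimate the share remaining at any relapse as 0.5^(days since dosing/half-life).
4. Test reliance on host defenses using treated mice lacking adaptive immunity and equally neutralizing, Fc-disabled versions of the candidates.
5. Rank candidates by final survival within each dosing day, and check survivors for viral RNA by quantitative RT-PCR. Treat differences between small groups cautiously.

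I expect the earlier injection to win, but that order is not guaranteed. Results differ between labs, so confirm both the order and whether relapse occurs in your mice.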